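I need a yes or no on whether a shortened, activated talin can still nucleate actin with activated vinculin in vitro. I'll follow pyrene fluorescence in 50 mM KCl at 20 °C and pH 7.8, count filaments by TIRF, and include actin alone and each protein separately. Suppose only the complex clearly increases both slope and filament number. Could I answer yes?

A contaminating nucleator in either stock is the obvious concern, but it would show up in your single-protein controls.

What catches my eye is an inhibitory condition applied without the conditions that can offset it, an arrangement that makes real activities look weak or absent. Salt screens binding, and your cool, alkaline mixture probably offers few nuclei to stabilise. At that temperature and pH, talin-vinculin nucleation is already weakened at 50 mM KCl and disappears by 75 mM, though it is strong in 100 mM at 37 °C and pH 7.0.

To mislead you, however, that suppression needs a negative result or a claim about strength in cells. You would have a positive result and a claim of ability alone. The salt may well shrink your signal, but that cannot explain extra filaments over controls in the same buffer. Run it as planned, and on that outcome answer yes.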